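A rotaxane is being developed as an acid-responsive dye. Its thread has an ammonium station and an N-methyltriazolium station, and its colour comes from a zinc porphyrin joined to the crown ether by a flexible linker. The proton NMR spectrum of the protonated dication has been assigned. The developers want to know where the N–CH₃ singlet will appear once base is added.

The change equals the shielding lost minus the shielding gained. Deprotonation brings the crown onto the triazolium, adding shielding, so porphyrin-free shuttles show an upfield move. Here, however, the dication is probably tightly folded, with the porphyrin already shielding the vacant triazolium. Shuttling disrupts that contact, and the loss outweighs the gain. Therefore predict a downfield move:

δ(after base) ≈ δ(dication) + 0.6 ppm.

Trust the direction more than the size. The folding explanation rests mainly on calculations, so check that the reversal disappears in an analogue lacking the porphyrin.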